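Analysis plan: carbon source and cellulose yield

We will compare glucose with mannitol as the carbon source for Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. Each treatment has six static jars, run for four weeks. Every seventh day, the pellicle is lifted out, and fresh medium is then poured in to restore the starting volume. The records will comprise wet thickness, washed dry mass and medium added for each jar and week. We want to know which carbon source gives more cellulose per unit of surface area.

Replenishment causes trouble when medium is added over a floating pellicle that is meant to keep thickening. The pellicle can become submerged while a new one forms above, so that the apparent slab consists of unbonded sheets. Such cultures need mesh of about 1 mm aperture fixed at the initial liquid level. Here, each pellicle is removed before any medium goes in. Nothing remains to be submerged, so the jars need no mesh and each harvest will be treated as an ordinary single film.

The primary outcome will be the sum of the four dry masses from a jar, divided by its internal cross-sectional area. The jar is the experimental unit, because successive harvests from it are not independent. We will compare treatments with Welch's t-test and report the difference in means with its 95% confidence interval, showing every jar on the plot.

Weekly yield, wet thickness and medium added will be summarised descriptively. Contaminated jars will be excluded and listed by treatment.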